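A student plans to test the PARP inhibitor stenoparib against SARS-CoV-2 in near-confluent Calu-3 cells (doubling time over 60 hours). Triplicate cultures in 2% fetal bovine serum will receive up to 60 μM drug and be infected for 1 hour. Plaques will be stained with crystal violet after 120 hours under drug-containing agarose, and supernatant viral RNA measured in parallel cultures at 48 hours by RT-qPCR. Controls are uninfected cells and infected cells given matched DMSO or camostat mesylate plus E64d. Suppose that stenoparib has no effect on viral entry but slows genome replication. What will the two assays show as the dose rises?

Let's follow the virus from the inoculum to each number. During the first hour, the same number of cells become infected at every dose, because entry is untouched. Each then makes genomes more slowly, so it releases fewer progeny, later, and that shortfall compounds through successive rounds.

In the liquid cultures, we collect only the RNA that has left the cells by 48 hours, and that should fall with dose. Leftover inoculum also amplifies, which sets a floor, but after washing it should be small beside the output of a productive control infection. A sample taken just after washing tells us where that floor lies.

Under agarose, we start with equal numbers of infected centres, but crystal violet doesn't show infected cells. It shows holes where enough cells have died and detached. With drug present for all 120 hours, each centre spreads more slowly. Mild slowing gives us smaller plaques at a similar count, while stronger slowing leaves centres too small to see, so they drop out of the count.

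Could PARP inhibition lower both readings by harming the cells? Its usual toxicity depends heavily on DNA replication, and these cells are near-confluent, in low serum and slow to divide. Growth arrest could therefore change cell number only modestly by 48 hours, too little to explain a severalfold RNA drop. Outright toxicity at 60 μM over five days is worth checking in drug-treated uninfected wells, but is unlikely to drive the whole curve.

So we expect both assays to show dose-dependent inhibition relative to DMSO. Supernatant RNA falls, with later Ct values, while plaques become smaller and then fewer, and RNA may respond at lower doses than plaque count. Camostat plus E64d should also reduce both, so fewer plaques would not imply that stenoparib blocks entry. Locating the affected step would take a time-of-addition experiment.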